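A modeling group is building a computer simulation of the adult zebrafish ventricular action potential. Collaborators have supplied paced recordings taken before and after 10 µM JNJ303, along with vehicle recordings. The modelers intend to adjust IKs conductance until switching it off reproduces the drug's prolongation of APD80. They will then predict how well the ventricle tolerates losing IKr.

A quick fit would probably overstate IKs and so exaggerate protection against IKr loss.

**1. Why does switching off IKs misrepresent this treatment?**

JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1. Most of the current should survive 10 µM, so the fit would credit IKs with a probably off-target delay.

**2. What must a drug response show before it constrains the conductance?**

Each heart's APD80 − APD25 should be calculated, and this late interval should lengthen beyond vehicle drift while APD25/APD80 falls. Prolongation should also increase when the drug is added at a stable baseline after 30 minutes of continuing IKr block with 10 µM E4031. JNJ303 detectably does neither.

**3. What should the group fit instead?**

They should request chromanol 293B recordings, apply the same checks, and model the fractional block measured on zebrafish Kv7.1 with and without KCNE1. Because the supporting evidence comes from few hearts, they should test their prediction across a range of conductances.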